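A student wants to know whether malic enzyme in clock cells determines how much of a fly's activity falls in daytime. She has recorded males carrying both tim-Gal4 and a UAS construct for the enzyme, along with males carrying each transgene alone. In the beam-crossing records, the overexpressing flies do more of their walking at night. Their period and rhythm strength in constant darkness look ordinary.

Even an unrelated protein expressed with tim-Gal4 can redistribute daily activity while leaving period and rhythm strength intact. The necessary controls follow from this.

Define each fly's index as I = (D − N)/(D + N), using mean day and night activity. In matched backgrounds, parental controls have a baseline value B. Driving a protein adds a general effect G, and this enzyme's identity adds S.

Her comparison therefore estimates (B + G + S) − B = G + S. More flies only sharpen that sum, which could be entirely G. An unrelated driven protein gives approximately B + G, so subtracting its index isolates S.

She should record driven enzyme, lacZ and luciferase together with the outcrossed driver and three outcrossed UAS lines, about 32 flies each, matching copy number and ideally insertion site. She then applies ANOVA with Tukey's test separately in light-dark and darkness.

Specificity requires the enzyme to differ consistently from both unrelated proteins and its parents, beyond any differences among UAS-only lines. Claiming catalysis also requires a difference from a comparably expressed catalytic mutant. For now, specificity is unresolved.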